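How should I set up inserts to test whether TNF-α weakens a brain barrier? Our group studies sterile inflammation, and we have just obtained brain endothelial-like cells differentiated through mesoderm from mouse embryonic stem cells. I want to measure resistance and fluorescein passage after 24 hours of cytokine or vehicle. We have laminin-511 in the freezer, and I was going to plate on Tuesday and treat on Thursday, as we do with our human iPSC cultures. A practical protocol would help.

Give the cells about a week before treating them. Your human cultures may be at their tightest on Thursday, but the mouse layer will still be forming. Its baseline leak could hide damage, and any difference from vehicle might mean that TNF-α delayed maturation instead of opening an established barrier.

1. Leave the laminin-511 in the freezer. Collagen IV (80 µg/mL) with fibronectin (20 µg/mL) should give you at least twice the resistance. Apply it to 12-well PET inserts with 1 µm pores, including cell-free blanks.
2. Strain the cells and add 1 × 10⁶ per cm² in mouse brain endothelial medium with 5% serum, bFGF at 5 ng/mL and retinoic acid at 10 µM. Call this day 0.
3. Below the insert, use half endothelial and half astrocyte-conditioned medium, supplemented with bFGF, retinoic acid and 1.4 µM hydrocortisone. Include 10 µM Y-27632 just for seeding.
4. Refresh the medium every day, weekends included, always with retinoic acid. Log TEER by subtracting the blank resistance and multiplying by area. Do not worry if day 3 gives only 140 Ω·cm² or so, because 350–400 usually arrives around day 7.
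5. Treat once the curve is flat, probably on day 7, so that exposure and readout both fit within days 5–10. Select inserts of at least 300 Ω·cm² before treatment, and keep them in the analysis if they subsequently drop.
6. For fluorescein, compute Papp = (dQ/dt)/(A × C₀), meaning accumulation rate over area times donor concentration, and then 1/Pe = 1/Papp − 1/Pblank. Vehicle wells should be near 2 × 10⁻⁵ cm/min, which also checks a cutoff originally meant for antibodies.

Hydrocortisone can dampen inflammatory responses, so keep it identical between groups. The timing evidence is limited to one laboratory's line, so run an untreated time course first, trying laminin-211 too. These cells are partly epithelial in character, so confirm any effect in vivo.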